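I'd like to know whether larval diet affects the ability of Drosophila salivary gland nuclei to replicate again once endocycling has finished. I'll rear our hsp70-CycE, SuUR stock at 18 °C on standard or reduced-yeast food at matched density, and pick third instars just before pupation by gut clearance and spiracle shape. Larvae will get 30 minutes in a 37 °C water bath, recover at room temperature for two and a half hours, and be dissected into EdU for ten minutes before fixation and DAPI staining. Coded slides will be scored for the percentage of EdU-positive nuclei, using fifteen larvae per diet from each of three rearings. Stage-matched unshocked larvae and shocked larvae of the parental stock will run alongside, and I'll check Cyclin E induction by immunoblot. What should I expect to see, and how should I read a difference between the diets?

You should probably see little or no EdU in unshocked glands and shocked parental glands, and labelling in a substantial share of nuclei after Cyclin E induction. Cyclin E activity is low once endocycling stops, which should leave origins able to be licensed, so a pulse can plausibly start another S phase. I am fairly confident of that direction, but less so of the percentage or of any diet effect.

The most obvious risk is that reduced yeast delays development, leaving you comparing different stages. Picking by gut clearance and spiracles deals with that better than age would, and the unshocked larvae will reveal any lingering endocycles or leaky transgene expression on either diet. Heat alone could disturb replication, but the shocked parental stock tests whether it produces labelling. Poorly fed larvae might also make less Cyclin E, which your immunoblot should show if the gap is large.

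Timing worries me little. Polytene S phase lasts hours, so nuclei that respond should mostly still be replicating when you dissect, and ten minutes of EdU is ample for so much DNA. SuUR alters the replication of late regions, but it is common to both diets and should scarcely affect a positive or negative call. Smaller nuclei on reduced yeast may be dimmer, which matters much less for counting than it would for measuring intensity.

Go ahead as planned. Calculate a percentage for each larva and compare diets within each rearing, treating the three rearings as your replicates. A consistent difference, with quiet controls and similar induction, means that diet alters how readily these nuclei re-enter S phase in response to Cyclin E at that time point. If it tracks Cyclin E levels, unequal induction is the simpler explanation, and if both diets label almost completely, competence is retained on both at this dose.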